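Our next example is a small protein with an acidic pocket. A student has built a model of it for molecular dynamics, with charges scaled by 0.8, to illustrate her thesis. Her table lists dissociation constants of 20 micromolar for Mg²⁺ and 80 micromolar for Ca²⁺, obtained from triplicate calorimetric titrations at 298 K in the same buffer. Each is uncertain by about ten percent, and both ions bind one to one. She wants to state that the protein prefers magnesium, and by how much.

Can she say so? There is a circumstance in which you should distrust a modest magnesium preference. When both affinities are computed with charges scaled by 0.8, calcium can be underbound at a carboxylate by something like 3 kJ/mol, and each ion needs separate calibration against acetate. But look at where her numbers came from. She measured them in a calorimeter. No simulated charge entered either constant, so we proceed in the ordinary way.

First, inspect the titrations as you always would. The protein should have started free of metal, dilution heats should have been subtracted, and the curves should approach saturation. The pH and ionic strength should match, and any appreciable binding of metal by the buffer should be accounted for.

Second, convert each constant using ΔG° = RT ln(Kd/c°), where c° is one mole per liter. At 298 K, RT is about 2.48 kJ/mol. That gives us −26.8 kJ/mol for magnesium and −23.4 kJ/mol for calcium.

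Third, take the difference. You can get it directly from RT times the natural logarithm of the ratio of the constants. Eighty divided by twenty is four, so magnesium is favored by 3.4 kJ/mol.

Fourth, carry the uncertainty through. Two independent errors of ten percent combine in quadrature to about fourteen percent in the ratio. Multiply 0.14 by RT and you have roughly 0.35 kJ/mol. The preference is about ten times that size.

Finally, state the result with its conditions. In this buffer at 298 K, the protein binds magnesium about four times as tightly as calcium. At equal free concentrations, if the ions compete for the same site, expect about four magnesium complexes for every calcium complex. She should report both constants, their errors and the buffer composition, and write her conclusion just as she intended.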